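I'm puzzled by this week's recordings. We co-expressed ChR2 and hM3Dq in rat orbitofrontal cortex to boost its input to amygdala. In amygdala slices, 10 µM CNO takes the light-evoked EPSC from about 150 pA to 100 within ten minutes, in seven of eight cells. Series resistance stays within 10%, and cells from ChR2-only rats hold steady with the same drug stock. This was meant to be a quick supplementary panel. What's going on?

Your controls suggest that hM3Dq really is suppressing evoked transmission. Gq can excite cell bodies yet inhibit release at terminals, though not necessarily at every synapse. Check yours with paired pulses at 50 ms, where a rising ratio (second EPSC over first) supports lower release probability. The mechanism is unsettled, so consider these causes:

- Gq may inhibit presynaptic calcium channels directly, my best guess, which should survive the blockers below.
- It may recruit endocannabinoid or other feedback inhibition. Preincubate with AM251 (2 to 4 µM), then try GABA-B, A1 and group II mGluR antagonists.
- Increased spontaneous release may deplete vesicles, so check sEPSC frequency in your existing traces.

Slices lack the orbitofrontal cell bodies, so systemic CNO could still increase net input, but intra-amygdala CNO might partly inhibit the pathway. For a boost, use your ChR2, checking that responses follow your pulse trains, and revisit any behavior interpreted as terminal activation.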